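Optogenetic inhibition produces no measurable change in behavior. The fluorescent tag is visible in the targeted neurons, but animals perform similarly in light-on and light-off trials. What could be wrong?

My best bet is that the neurons aren't being silenced, since a visible tag only shows that the protein is made. If these are worms or flies, check retinal first. Worms typically get 100 to 500 µM all-trans retinal in their bacteria, and flies 0.2 to 1 mM in food for about three days, in darkness. Mammals need no supplement.

Otherwise, suspect light delivery. Match the wavelength to the opsin, roughly 470 nm for GtACR2, 515 for GtACR1, 560 for Arch and 590 for halorhodopsin. Measure power at the animal or fiber tip. In rodents, 5 to 10 mW is typical for pumps, with less needed for GtACRs, and the tip should sit within about 0.5 mm of the cells. Use continuous light spanning the behavior, because brief pulses let firing resume.

Next, the opsin may not suit the job. Pumps can fade during long illumination, chloride channels can excite axons, and sustained Arch activation at terminals can increase spontaneous release. Soma-targeted GtACR2 is a good choice for mammalian cell bodies, and eOPN3 for terminals. Check too for intracellular clumps, which suggest poor trafficking, and for sparse or one-sided expression.

The design could also hide an effect. If inhibition or rebound outlasts the light, it contaminates your off trials, so lengthen the intervals and compare against opsin-negative animals given identical light. An overtrained or easy task may need to be made harder.

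The quickest way through is to check retinal and power today, then record from the cells with your actual light protocol, ideally while they're active. If firing persists, fix the light or opsin. If it stops, look at timing, coverage and the task. If you can't record, try the same setup on neurons with an obvious silencing phenotype, which at least validates the rig.

As a fallback, use an independent method such as hM4Di, Kir2.1 or HisCl1. If verified silencing still changes nothing, these neurons may be dispensable for that behavior.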